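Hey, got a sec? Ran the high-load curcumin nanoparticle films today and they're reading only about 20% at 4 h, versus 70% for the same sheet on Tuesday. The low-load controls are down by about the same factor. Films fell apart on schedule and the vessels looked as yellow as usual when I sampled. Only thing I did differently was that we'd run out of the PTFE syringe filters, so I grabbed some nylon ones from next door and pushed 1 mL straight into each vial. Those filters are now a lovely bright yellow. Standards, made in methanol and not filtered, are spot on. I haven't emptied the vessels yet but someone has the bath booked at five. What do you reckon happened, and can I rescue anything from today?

The nylon filters almost certainly adsorbed your curcumin. That explains their colour, both loadings dropping together and the unfiltered standards being fine. The films are probably fine too, and you can still get an endpoint.

1. Before five, take samples from every vessel and note the actual time. Save extra medium in foil-wrapped glass, but analyse today, as curcumin degrades in light and at neutral or alkaline pH.
2. Borrow Tuesday's type of PTFE filter if you can, and discard the first few mL. Otherwise, centrifuge hard and take the supernatant, bearing in mind that small nanoparticles may stay suspended and raise the reading.
3. Dilute the clarified samples with methanol straight away, at least 1:1, and match the standards' solvent. Dilute an unfiltered aliquot too, to check total recovery.
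4. Pass some clarified, undiluted sample through a fresh nylon filter exactly as before. A drop to roughly 30% of its original reading would account for the whole discrepancy.

Report the rescued values as a late time point and repeat the run for the profile. Don't scale up the earlier readings, because binding varies with concentration and volume filtered. If you know which filter belongs to which sample, eluting them with methanol may give a rough mass balance, but it will also recover trapped particles.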